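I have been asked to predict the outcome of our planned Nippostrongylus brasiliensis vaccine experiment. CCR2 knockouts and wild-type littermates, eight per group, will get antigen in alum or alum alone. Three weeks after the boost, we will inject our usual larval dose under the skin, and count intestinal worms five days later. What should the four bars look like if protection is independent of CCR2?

I am tempted to sketch two high bars and two low ones. But that assumes that animals short of a wound-response cell will live through a wound on the way to being counted. When a host cannot withstand the challenge itself, the unprotected controls may disappear, taking the baseline with them.

These larvae break through the lungs in the first couple of days, causing bleeding even in normal mice. My alum-only knockouts would face that with neither immunity nor normal monocyte recruitment. If only the lightly infected ones survived, their low mean would make the vaccine look weaker in knockouts.

There is a specific reason to wonder. With Heligmosomoides polygyrus, 200 larvae can kill unvaccinated CCR2 knockouts, with intestinal bleeding on days 7–9, while vaccinated knockouts live and clear the infection. The mechanism is unsettled, and ours is a different worm injuring a different organ, so this is only a suspicion.

My prediction is two similarly low vaccinated bars, a high wild-type control, and a fourth bar that I cannot promise. I will first challenge a few unvaccinated knockouts under agreed humane endpoints, following breathing, weight and pallor from the first day and examining any casualty's lungs and gut. If there are losses, I will add matched samples before their onset. The main comparison will be vaccinated knockouts against vaccinated wild types, with survival shown beside every count.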